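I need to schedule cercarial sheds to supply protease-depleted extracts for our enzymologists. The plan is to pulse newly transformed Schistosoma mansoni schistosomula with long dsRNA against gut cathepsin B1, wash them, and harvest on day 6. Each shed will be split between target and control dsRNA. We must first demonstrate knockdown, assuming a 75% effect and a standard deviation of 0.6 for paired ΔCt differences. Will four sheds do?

Differences between sheds would be the usual worry, but pairing within each shed allows for those.

I'm less sure of the assumed effect, because we stop the exposure almost as soon as it starts. An efficiency quoted for a quick procedure may include days of passive uptake afterwards, and a schedule built on it fails once those days are removed.

With our wash, knockdown could be 15% or less. That is about 0.23 cycles, against 2 cycles for 75%. Using 8(s/d)² + 2 for 80% power, with s as the standard deviation and d as the shift in cycles, I'd need over fifty sheds, and the extracts would still be barely depleted.

So delivery comes before scheduling. In fresh schistosomula, staying in the dsRNA can matter far more than the pulse, probably because they drink it. Pulsing and washing gives 0–15% for gut transcripts and around 50% for tegument ones, while soaking alone tops 75% for both. I'll soak 400 worms per ml in 30 µg/ml for six days, without pulsing. Given the mixed results between labs, I'll pilot that first, and book four sheds only if the effect and scatter match our assumptions.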